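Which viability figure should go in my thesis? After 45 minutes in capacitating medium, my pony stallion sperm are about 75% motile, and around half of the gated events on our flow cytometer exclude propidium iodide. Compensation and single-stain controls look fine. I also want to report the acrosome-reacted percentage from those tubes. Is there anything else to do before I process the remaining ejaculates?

Change your preparation first, because you should not have more swimming sperm than intact ones. Motile cells clump in that medium and are gated away, which commonly depresses viability by 20–30 points and raises total acrosome reaction.

On fresh samples, use a fixable viability dye, then fix with 2% paraformaldehyde. Wash, disaggregate with 1% Triton X-100 for ten minutes, wash into Accumax, and stain with FITC-PSA. Keep that order, as disaggregation harms unfixed membranes. Trust the new viability figure when it comes within a few points of total motility or exceeds it.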